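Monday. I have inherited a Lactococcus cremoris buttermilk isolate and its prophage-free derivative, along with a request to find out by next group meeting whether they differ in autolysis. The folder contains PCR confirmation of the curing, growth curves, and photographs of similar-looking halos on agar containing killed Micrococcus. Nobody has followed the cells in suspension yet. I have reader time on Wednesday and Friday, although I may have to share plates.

I need a condition in which a difference could actually show. Buffer alone at 30 °C may leave both curves nearly flat. Triton would get them moving, but if curing changed something about the membrane, permeabilizing both strains could wipe out that distinction. The halos wouldn't necessarily catch such a change either. That leaves heat as my accelerator, so the wells I care about most are at 37 °C with no detergent.

I'll start three cultures of each, collect them around OD600 0.6, wash once, and bring them to 0.7 in 50 mM potassium phosphate at pH 7.0. Each goes onto a 30 °C plate and a 37 °C plate, with and without 0.05% Triton X-100. If space runs out, heat-killed controls go first and the 37 °C pair stays.

I'll read every 15 minutes, subtract blanks, and plot 100 × (1 − ODt/OD0) by condition. To convince me, a gap must stand out from the spread among cultures and return on Friday. If it appears only without Triton, I'll suspect the membrane, though the evidence behind that interpretation is slim.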